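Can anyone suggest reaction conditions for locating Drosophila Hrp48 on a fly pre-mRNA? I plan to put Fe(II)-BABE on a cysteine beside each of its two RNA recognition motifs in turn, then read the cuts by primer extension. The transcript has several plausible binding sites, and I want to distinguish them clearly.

Try purified components alongside 9% nuclear extract plus 1 mM ATP and 20 mM creatine phosphate, since buffer alone may give less contrast. Match RNA and conjugate concentrations, and divide normalized bands by each condition's own mock-conjugated, cysteine-free control.

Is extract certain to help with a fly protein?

No. Human PTB gives specific cuts on FAS pre-mRNA in dilute HeLa nuclear extract, but its improved clarity is only informally observed, and no benefit is established for fly proteins or extracts. Repeat your comparison, and switch only if extract reliably makes the cuts clearer.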